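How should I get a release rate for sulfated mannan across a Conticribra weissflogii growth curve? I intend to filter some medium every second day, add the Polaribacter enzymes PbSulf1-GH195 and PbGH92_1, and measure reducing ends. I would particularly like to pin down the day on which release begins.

Most people would digest the filtrate directly and plot flat readings as zero. That could misplace the onset, because these enzymes can apparently fail on unpurified medium, though the evidence is only anecdotal.

Concentrate and purify each sample by anion exchange. Wash through 1.2 M NaCl, collect 1.35–2.5 M and desalt, allowing for about a fifth lost. Spike pure mannan into sample and buffer, and check sensitivity with a dilution series. Plot a negative as "not detected", with its limit, only if the spike gains match and sensitivity suffices. Otherwise, enrich further and repeat before fitting rates.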